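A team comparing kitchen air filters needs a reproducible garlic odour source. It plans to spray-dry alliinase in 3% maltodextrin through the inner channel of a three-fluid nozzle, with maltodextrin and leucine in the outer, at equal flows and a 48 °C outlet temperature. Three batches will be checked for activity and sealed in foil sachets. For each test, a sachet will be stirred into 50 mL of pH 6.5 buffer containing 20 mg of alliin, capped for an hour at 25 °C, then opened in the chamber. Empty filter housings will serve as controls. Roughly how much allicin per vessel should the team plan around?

Two molecules of alliin give one of allicin, with the remainder leaving as pyruvate and ammonia. At 177 g/mol, 20 mg of alliin is about 113 µmol, so the ceiling is 56 µmol of allicin, or roughly 9.2 mg.

Reaching that ceiling within an hour requires an average turnover of only about 2 µmol of alliin per minute. Spray-drying will probably cost some activity, but a 48 °C outlet is mild, maltodextrin protects the protein and foil excludes moisture. The enzyme loading is unstated, although the planned batch checks will show whether there is a comfortable excess. Leucine may slow wetting, but the shell should dissolve well within the hour, and pH 6.5 suits the enzyme. Synthetic alliin containing both sulfoxide isomers would react more slowly than the natural form, making that excess more important.

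Once formed, the allicin has few places to go. At under 0.2 mg/mL it stays dissolved, and little should enter the capped headspace. It reacts readily with thiols, but neither maltodextrin nor leucine has any, and a modest amount of enzyme protein offers too few to matter. Decomposition to allyl sulfides and related compounds should be slight in one hour at 25 °C. Those more volatile products may nevertheless supply much of the smell after opening, so the amount in the vessel is far greater than the airborne dose. That does not undermine the comparison, since runs with empty housings share the same release and the same losses to chamber walls.

The team can proceed as designed and plan around 8 mg of allicin per vessel, about 1 mM in the liquid. A range of 7 to 9 mg is a reasonable expectation, assuming natural alliin and enzyme in excess.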